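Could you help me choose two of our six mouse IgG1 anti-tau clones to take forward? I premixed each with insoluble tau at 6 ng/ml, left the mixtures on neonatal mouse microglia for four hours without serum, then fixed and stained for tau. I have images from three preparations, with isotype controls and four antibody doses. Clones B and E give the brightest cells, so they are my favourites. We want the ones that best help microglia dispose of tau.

Hold off on B and E, because they may be your worst clearers. Your stain shows what entered minus what was degraded. Fcγ receptor engagement promotes lysosomal clearance, so an effective IgG1 can roughly halve staining. Without engagement, complexes apparently still enter but linger, and staining can double.

1. Rescore your images for lowering. Let S be above-background tau spot area per viable cell. Within each preparation and dose, calculate R = S(clone)/S(isotype), then favour consistently high 1 − R.
2. Confirm that you detected tau with a non-mouse antibody against a distant epitope, since masking also dims cells.
3. Retest the leaders beside their effectorless D265A variants, or add anti-CD16/CD32 from 1.5 hours beforehand, titrating up to about 3 µg/ml. Tau should rebound, possibly above control. A rebound with identical variable domains argues against masking.
4. Check that dimness reflects more than blocked entry. Look for rescue with bafilomycin A1, including inhibitor wells without antibody, and measure tau loss from the medium.

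The evidence for this pattern is narrow, so let these controls confirm the direction before you commit.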